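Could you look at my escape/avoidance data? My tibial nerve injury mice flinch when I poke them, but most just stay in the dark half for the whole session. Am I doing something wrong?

Not necessarily. I don't have your data here, but my first guess is that the light is more aversive than the pokes. A flinch is a reflex and doesn't guarantee that a mouse will give up shelter. I'd check these in order:

1. The light side may be too threatening. Watch ten minutes without poking. If mice rarely cross or spend under about 20% of the time there, dim it to 50 to 100 lux and give them several days of tunnel handling.
2. The stimulus may be too weak or misplaced. If they explore freely but never shift, aim for the sensitive lateral sole, since tibial injury can numb the center. Try 0.4 to 1 g, choosing a force shams mostly ignore.
3. The rule may be hard to learn. Poke every 15 seconds for 30 minutes, always the injured paw in the dark and the other paw in the light. Score five-minute bins, since averages hide late learning.
4. They may be freezing. If crossings collapse once poking starts, approach more quietly and lower the force.

Plot individual mice by sex, since females may not shift toward the light under settings that work in males. If one sex stays flat, treat its drug results as inconclusive and consider stronger or more frequent pokes, or prior training confined to each chamber. Then pilot your changes in about six injured and six sham animals of each sex you use. If they cross readily but the groups still don't separate, try gabapentin conditioned place preference, which avoids the light conflict.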